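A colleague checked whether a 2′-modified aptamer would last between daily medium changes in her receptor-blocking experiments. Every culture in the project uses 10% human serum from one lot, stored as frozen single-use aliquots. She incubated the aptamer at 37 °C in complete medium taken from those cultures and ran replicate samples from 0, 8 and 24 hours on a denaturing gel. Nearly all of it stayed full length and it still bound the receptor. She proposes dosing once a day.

Her proposal is sound. A single serum and a 24-hour criterion become misleading when the result has to stand for sera that were never tested, as it does for a drug going into many patients. Nuclease activity varies enough to move a modified aptamer's half-life by a factor of ten or more. For that decision, one would compare it with a clinically validated aptamer across several sera, beginning within minutes of mixing.

Here, every culture receives the same lot, and she tested that lot at its working concentration. Differences between donors have no way to enter her experiments. Her time limit also reflects a real requirement, because the medium is replaced each day. Additional sera would describe conditions that the reagent will never meet, and a clinical comparator would not alter the dosing decision. With so little loss by the final sample, earlier points would add nothing useful either.

She should go ahead with daily dosing and record the lot number with her results.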